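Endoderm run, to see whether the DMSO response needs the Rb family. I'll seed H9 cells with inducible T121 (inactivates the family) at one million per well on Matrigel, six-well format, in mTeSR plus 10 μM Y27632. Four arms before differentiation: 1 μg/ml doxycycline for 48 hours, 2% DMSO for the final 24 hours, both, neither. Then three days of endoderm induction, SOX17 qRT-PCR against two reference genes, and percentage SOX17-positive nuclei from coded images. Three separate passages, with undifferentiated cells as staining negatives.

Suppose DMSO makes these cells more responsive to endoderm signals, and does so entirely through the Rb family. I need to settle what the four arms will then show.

Let's draw two comparisons: DMSO against untreated, and DMSO plus doxycycline against doxycycline alone. If DMSO works entirely through the Rb family, the first shows a gain and the second loses it. Now suppose we got the wrong answer despite clean staining negatives and stable reference genes. What could we have missed?

We could have left the Rb family working in some cells. Inducible transgenes can be patchy in human pluripotent cells, and none of our readouts checks T121. If a third of the cells failed to express it, roughly a third of the DMSO benefit could survive and look Rb-independent. Doxycycline gets a 24-hour head start, which should be enough in a well-behaved line, so we have no particular reason to expect failure. Staining a parallel well for T121 when DMSO goes in would settle it.

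We could also have mistaken survival or density for responsiveness. DMSO slows cycling, while T121 releases E2F and can promote both proliferation and apoptosis. However, a million cells per well should give us dense cultures in every arm, these exposures are short, and both readouts are normalised. Modest cell losses are unlikely to erase the response. It would take substantial selective death or a large density difference, which we should see in the nuclear counts from our images. T121 lingering into induction could lower differentiation too, but the doxycycline-only arm captures that, provided SOX17 stays above the detection floor.

So we expect DMSO alone to give the highest SOX17 transcript level and percentage of positive nuclei, clearly above untreated cells. Doxycycline alone should be at or below untreated, depending on how much baseline differentiation needs the Rb family. The combined arm should match doxycycline alone, and need not match untreated. That loss of the DMSO gain, tested as the DMSO-by-doxycycline interaction, is the result we are looking for.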